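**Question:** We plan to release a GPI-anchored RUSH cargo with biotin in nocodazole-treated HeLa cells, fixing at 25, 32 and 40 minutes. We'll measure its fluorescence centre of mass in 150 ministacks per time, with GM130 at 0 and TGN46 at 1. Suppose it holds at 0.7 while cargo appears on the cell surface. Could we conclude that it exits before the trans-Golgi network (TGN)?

**Best answer:** You are assigning one position to molecules that may be in several places. Whenever distinct groups are averaged, each offsets the other, and the result may describe neither. Neurons that fire at two opposite phases of a stimulation cycle show this well: average their spike phases, and tightly locked cells look unresponsive.

Your groups would be newcomers in the first cisterna and earlier arrivals in the TGN. Biotin release is effectively irreversible, so the ER probably keeps supplying newcomers. With 30% at 0 and 70% at 1, you would read 0.7 and infer bypass of the compartment holding most of the cargo.

A trans-Golgi plateau at 25–40 minutes can therefore conceal TGN accumulation. Results differ between labs, so check your own cargo. Extend the chase to at least 60 minutes, when the ER has emptied but Golgi signal remains, and see whether the peak reaches TGN46. At a plateau time, use immunogold electron microscopy to count label in each cisterna and the TGN across more than 15 stacks, looking for separate peaks. Then blot lysate and medium from a soluble version carrying a site for furin, a protease found mainly in the TGN. Mostly intact cellular protein with only cleaved secreted protein would support passage. Conclude that cargo crosses the TGN when all three agree.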